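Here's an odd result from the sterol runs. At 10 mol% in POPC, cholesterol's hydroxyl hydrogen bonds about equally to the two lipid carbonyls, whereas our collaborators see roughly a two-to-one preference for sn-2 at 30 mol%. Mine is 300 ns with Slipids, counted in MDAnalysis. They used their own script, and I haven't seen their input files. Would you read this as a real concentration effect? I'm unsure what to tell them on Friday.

I wouldn't call it a concentration effect yet. Different counting is likelier, followed by different force fields, then limited sampling.

Before Friday, ask for their script, inputs and a short trajectory, and run both analyses on the same frames. Match the cutoffs (say 3.5 Å between oxygens and an angle above 150° at hydrogen), count only carbonyl oxygens, and verify the sn-1 and sn-2 labels from connectivity. If the scripts agree, compare topologies and Slipids versions. The 2020 update puts POPC's esters at the same depth, which might erase a preference. Plot both depths, and try the original parameters if sn-1 isn't deeper. Also check your ratio in 50 ns blocks, since a few cholesterols give noisy statistics.

If the gap survives, run three 500 ns replicas at each concentration with your setup. Meanwhile, you could tell them: "I see roughly equal bonding at 10 mol%, but we need matched analysis and parameters before attributing the difference to concentration."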